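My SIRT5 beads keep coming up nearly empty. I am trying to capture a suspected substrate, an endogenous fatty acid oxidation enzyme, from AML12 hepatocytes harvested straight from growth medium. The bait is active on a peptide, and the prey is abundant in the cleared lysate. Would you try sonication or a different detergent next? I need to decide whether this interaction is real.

Change how you prepare the cells first. Your prey is already soluble, but it may have been deacylated before harvest, leaving little that SIRT5 grips well. No lysis additive will recover the missing modification.

Expose fresh cultures to 10 mM nicotinamide for 24 hours beside vehicle controls. Repeat the capture on bait and tag-only beads without added NAD⁺, scoring each lysate relative to its input. This starting dose comes from a different sirtuin and prey, so verify that acylation rises and cells stay healthy. Better recovery would suggest a substrate relationship without proving it.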